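How can a protein be cut and still look whole? I've been reading about the protease SPRTN, which can clip so little from histone H1 that the remainder runs with the intact band. A dye on the tail's tip reveals the loss. What I take from this is that matching mobility can hide a real difference, until a second property is examined.

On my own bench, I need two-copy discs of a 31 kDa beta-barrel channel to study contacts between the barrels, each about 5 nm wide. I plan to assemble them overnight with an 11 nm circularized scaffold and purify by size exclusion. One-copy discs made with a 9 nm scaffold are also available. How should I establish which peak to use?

Lining the peaks up against those smaller discs would be another judgement by mobility. They would be my intact histone band, and whatever ran beside them would be dismissed as single. I'd throw away my pairs.

The match is only partial, though. The histone barely changes, whereas my disc probably undergoes two large, opposing changes, gaining a barrel and losing lipid within an unchanging belt. Even total mass might not distinguish the products, so I need a count.

For this channel, pairs elute later than singles, at about the position of the 9 nm singles. I'll collect each peak separately, provisionally choose the later, and count barrels in cryo-EM class averages of both. Calibrated densitometry should then give equimolar channel and scaffold in the two-copy fraction.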